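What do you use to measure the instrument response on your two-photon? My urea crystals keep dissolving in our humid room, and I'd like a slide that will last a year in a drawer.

I don't have a rig of my own, but for a slide that lasts I'd choose barium titanate powder. It gives strong, effectively instantaneous second harmonic generation and doesn't take up water as urea does. Buy the tetragonal form, with particles from a few hundred nanometres to a micron, because the cubic form gives much less signal.

Suspend about 1 mg in 1 mL of ethanol, avoiding the dust, sonicate, and dry 5 to 10 µL onto a coverslip. Mount it dry, particles facing the slide, and seal the edges with epoxy. Image well away from the glue, which can fluoresce. That should comfortably last a year.

Start at very low power and detect at half the excitation wavelength. To keep your usual emission filter in place, tune to twice a wavelength it passes, such as 900 nm for 450 nm. Keep the detector gain and timing settings unchanged and the count rate below about 1% of the laser repetition rate. Choose small, isolated particles, since bright clumps can distort the response even when the average count rate looks safe. Retuning can move the peak in time, so check the shift when fitting.

If you need the response at your actual excitation wavelength, dried gold nanorods give broad, very fast luminescence that reaches most emission channels, though they reshape at high power. For something today, dry fresh urea thoroughly, seal it under a coverslip and store it in a tube with silica gel.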